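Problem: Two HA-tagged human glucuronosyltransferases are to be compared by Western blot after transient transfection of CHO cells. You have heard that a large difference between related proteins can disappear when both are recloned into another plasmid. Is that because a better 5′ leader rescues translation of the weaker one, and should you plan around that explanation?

Explanation: The effect is real, but its mechanism has not been settled. In rat 832/13 cells, human G6PC2 falls far below G6PC1 when both are made from pcDNA3.1D, yet the two are about level from pJPA5. The additional 5′ untranslated and linker sequence in pJPA5 might suit one coding sequence. Alternatively, pJPA5 might just be stronger, with G6PC1 already close to the most the cells can accumulate. You can deal with your pair without choosing between these accounts.

Action: Put both transferases into another high-expression vector with the same HA tags. Transfect the two old and two new constructs together, in separate wells, at your normal DNA dose and a reduced one, using at least two preparations of each plasmid. Blot lysate dilutions, correct for loading, and calculate the ratio between the enzymes for every vector and dose.

A gap that narrows only at the normal dose points toward a ceiling. An unchanged gap calls for mRNA and turnover measurements. If it narrows at both doses, report that it depends on the vector and adopt the better one.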